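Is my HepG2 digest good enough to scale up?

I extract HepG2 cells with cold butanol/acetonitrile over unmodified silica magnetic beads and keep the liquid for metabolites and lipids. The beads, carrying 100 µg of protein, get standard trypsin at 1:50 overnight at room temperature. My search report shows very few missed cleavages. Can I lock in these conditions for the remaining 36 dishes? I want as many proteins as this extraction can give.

Approving the digest on that report could cost you a fifth to a quarter of your identifications. Missed cleavages describe only recovered peptides and ignore protein still aggregated on the beads, so the cleanest-looking digest can identify the fewest proteins.

Switch to heat-stable rapid trypsin. Resuspend each sample in 100 µL of rapid digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide. Add the enzyme at 1:10 enzyme:protein and shake at 1,000 rpm and 60 °C for 40 minutes. Using 1:25 for 60 minutes saves enzyme with little loss. Collect the supernatant, add 50 µL of 2.5% trifluoroacetic acid, and desalt. Do not assume your ordinary trypsin tolerates that heat.

Heat may make the aggregates accessible, but this is unproven, and the evidence for the protocol is narrow. Before committing your dishes, digest about four replicates each way at equal protein input. Choose by protein and peptide identifications, sequence coverage and quantitative reproducibility, with missed cleavages secondary.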